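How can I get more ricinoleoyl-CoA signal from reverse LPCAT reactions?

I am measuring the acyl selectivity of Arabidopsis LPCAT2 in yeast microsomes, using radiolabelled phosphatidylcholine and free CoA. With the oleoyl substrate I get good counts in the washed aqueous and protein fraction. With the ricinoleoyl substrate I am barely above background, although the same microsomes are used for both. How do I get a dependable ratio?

Most people would first add more BSA or more unlabelled oleoyl-CoA to trap the product. Neither solves this. The microsomes contain thioesterases that attack ricinoleoyl-CoA around five times faster than oleoyl-CoA, and albumin gives it very little shelter. Your missing signal is probably free ricinoleic acid in the organic layer.

You can confirm the instability by incubating each CoA ester with empty-vector microsomes and your usual BSA. Then measure both products of every reaction. After acidic chloroform/methanol extraction, run the organic layer on a thin-layer plate and count the free acid. Wash the aqueous and protein fraction three times with chloroform, saponify, acidify, extract, separate and count that too.

Build your ratio from transfer = (acyl-CoA dpm + free acid dpm − empty-vector dpm) / specific radioactivity. Expect ricinoleate to come out severalfold ahead.

Since phospholipases also make free acid, check that dithionitrobenzoic acid, in excess over thiols, nearly abolishes both products by scavenging CoA. A tube without added CoA is insufficient, because any carrier acyl-CoA is hydrolysed and supplies it.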